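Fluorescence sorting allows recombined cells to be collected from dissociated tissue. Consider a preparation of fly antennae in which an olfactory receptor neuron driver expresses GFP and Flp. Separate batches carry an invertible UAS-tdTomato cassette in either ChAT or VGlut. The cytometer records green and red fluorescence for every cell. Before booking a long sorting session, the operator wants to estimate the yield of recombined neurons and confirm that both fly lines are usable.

Yield must be predicted separately for each insertion. Olfactory receptor neurons are cholinergic, so the ChAT cassette should label many of them, whereas the VGlut cassette may label none. A cell that represses a gene appears able to repress a UAS reporter within it. An empty red gate therefore establishes neither a defective line nor an absence of recombination.

Check host expression in antennal transcript data first. For each preparation, divide double-positive events by all GFP-positive events, and regard the result as the minimum inverted fraction.

Set up a cross of the VGlut allele to nSyb-GAL4 and UAS-Flp in advance, and examine the brain, where glutamatergic neurons are plentiful. A reproducible red pattern validates the line. Red antennal cells from the ChAT batch validate the driver, Flp and detection. With both controls positive, accept a zero as specific to VGlut in these neurons. If the brain is also dark, investigate the stock or cross.

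The silencing explanation has little direct support, and inversion itself might fail locally. Collect the green cells and use orientation-specific PCR to distinguish the two.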